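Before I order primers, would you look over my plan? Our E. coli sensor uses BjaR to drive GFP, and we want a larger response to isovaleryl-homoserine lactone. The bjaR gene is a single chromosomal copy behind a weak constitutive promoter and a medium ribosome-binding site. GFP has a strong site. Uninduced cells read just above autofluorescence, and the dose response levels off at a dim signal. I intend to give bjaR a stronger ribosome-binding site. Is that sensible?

Yes, go ahead. Raising activator translation backfires when a LuxR-type protein is already in great excess, typically from a strong promoter on a high-copy plasmid. Such cells glow without inducer, and a roughly hundredfold cut in translation can lower background and raise output at the price of sensitivity. Your bjaR is one weakly transcribed copy, and your quiet baseline fits that. Cutting its translation would probably make the sensor dimmer.

Put a strong site such as BBa_B0034 in front of bjaR and leave the reporter unchanged. Grow the new strain alongside its parent and a nonfluorescent control, using inducer concentrations from zero to saturation. Subtract the medium blanks, divide fluorescence by optical density and correct for autofluorescence.

Compare the baselines and plateaus separately, because a baseline so close to zero makes fold induction unstable. Keep the new strain if the signal at your working dose rises while background remains acceptable. If the plateau improves but is still too low, try a moderately stronger promoter for bjaR. If it does not move, look at the reporter promoter next.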